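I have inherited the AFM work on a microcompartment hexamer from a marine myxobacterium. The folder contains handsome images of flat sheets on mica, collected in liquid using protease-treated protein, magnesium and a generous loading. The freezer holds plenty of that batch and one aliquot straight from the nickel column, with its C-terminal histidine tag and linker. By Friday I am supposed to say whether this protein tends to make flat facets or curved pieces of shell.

I can't settle this from the existing pictures. Untagged protein may not stick to negatively charged mica, and getting it down with magnesium and heavy loading can produce flat sheets even if it prefers to curve. Direct adhesion is the likely reason. Those images are still useful for packing, but for shape I need the uncleaved aliquot. Its tag can act as a short, flexible leash that leaves the sheet room to bend.

I'll leave the whole linker intact, protease site included, and look up which face carries the C-terminus. That side will probably face down.

The histidines need some positive charge, so I'll use MES at pH 6.5 with no divalent cations. I'll start with 50 ng and work toward 100 ng cautiously, since an empty surface can quickly become a full one. I need bare mica between islands to define zero height. If nothing lands, I'll try pH 6.0 or slightly more protein before reaching for magnesium.

I'll rescan over tens of minutes, up to about an hour, adjusting the wait and monovalent salt as needed. Glutaraldehyde could disrupt the sheets, so it stays out. Patches rearrange, so I won't average scans separated by minutes.

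First I'll compare layer height with the structure's thickness. An excess of around a nanometre would fit tethering. Then I'll section individual patches and take arctan(rim rise / horizontal distance) as the slope. Rims much lower than one protein thickness would argue against a second layer, and curved solitary islands would argue against crowding. I may lose subunit detail, which I can accept.

If I see curvature, I'll request another linker or a short lysine tag, plus an identically tagged relative to see whether it stays flat. The support for this approach is limited to one family, with tag, magnesium and loading effects entangled. My protein could be flat even when tethered, and Friday's answer will describe its behaviour on mica without claiming the same for cells.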